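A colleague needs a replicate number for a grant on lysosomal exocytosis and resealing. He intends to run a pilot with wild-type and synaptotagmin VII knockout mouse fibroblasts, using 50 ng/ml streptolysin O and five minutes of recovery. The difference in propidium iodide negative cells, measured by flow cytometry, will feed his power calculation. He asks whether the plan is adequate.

The replicate number depends on the pilot's effect size, which this design could push toward zero. One mild dose can miss a difference between fibroblast lines. A conventional gate midway between the peaks also treats a brightened dim population as recovered, when partial resealing is the likelier explanation for it.

He should widen the pilot to no toxin and three or four doses across roughly 50–300 ng/ml, titrated for his batch, with both one and five minutes of recovery. Calcium-free tubes, including a nonsaturating dose, will show whether the knockout simply takes more damage. Unequal wounding or untreated baselines need matching first.

The gating effect is not consistent across laboratories, so his own files should decide the scoring. He should overlay them and compute exclusion using both the conventional gate and one at the upper boundary of untreated cells. A tighter gate or shorter recovery earns its place by repeatedly revealing a difference otherwise lost.

He should postpone the calculation until those settings are fixed, then estimate the effect and its variance from fresh runs.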